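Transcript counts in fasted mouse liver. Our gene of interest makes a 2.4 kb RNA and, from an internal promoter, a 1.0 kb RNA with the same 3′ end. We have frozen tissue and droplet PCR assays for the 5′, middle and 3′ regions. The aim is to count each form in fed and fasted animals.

1. Extract cold without vortexing, aiming for an RNA integrity number above 9, because breakage inflates short-form counts.
2. Reverse transcribe 500 ng of DNase-treated RNA in a tube with SuperScript IV and **one gene-specific primer just downstream of the 3′ amplicon**. This keeps regions joined over nearly 3 kb, whereas hexamers or pooled primers scatter them among separate cDNAs.
3. Dilute until under 20% of droplets contain any target, to limit chance sharing.
4. Per 20 µL, use 5 µL cDNA, 5 µL 4× ddPCR Multiplex Supermix, 4 mM DTT, 900 nM primers and 250 nM probes (250 and 500 nM when sharing a dye). Partition, seal and cycle.
5. Estimate long copies per droplet as −ln(1 − f), where f is the triple-positive fraction. Short forms give 3′-only droplets.
6. Validate with full-length DNA and then RNA of known integrity. One-step and two-step workflows can both mimic fragmentation, and labs disagree for unknown reasons.

For two-region integrity checks on synthetic RNA, even around 9 kb, consider one-step with Poisson-corrected linkage instead.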